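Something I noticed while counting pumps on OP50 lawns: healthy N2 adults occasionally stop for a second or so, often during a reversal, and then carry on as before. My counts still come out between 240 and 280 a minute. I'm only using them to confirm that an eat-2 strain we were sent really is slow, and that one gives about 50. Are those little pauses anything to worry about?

No, those pauses are normal. Healthy worms briefly interrupt pumping, often during reversals, and 240 to 280 a minute is just what you'd expect from N2 adults on OP50. About 50 is typical of a strong eat-2 mutant, and an occasional lost second can't account for a fivefold difference.

Keep the clock running through the pauses and count both strains the same way. Around ten young adults per strain, each watched for 30 seconds while on the lawn, is plenty. If you've done roughly that, you have confirmed that the strain is slow and can go ahead and use it.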